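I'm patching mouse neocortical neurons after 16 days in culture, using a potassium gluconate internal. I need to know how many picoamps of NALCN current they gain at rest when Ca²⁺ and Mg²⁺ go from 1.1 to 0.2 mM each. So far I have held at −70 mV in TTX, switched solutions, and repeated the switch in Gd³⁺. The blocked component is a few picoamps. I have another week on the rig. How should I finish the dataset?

Spend the week recording across voltages. In these neurons, the solution change can bring on a voltage-dependent outward current as well as NALCN, and Gd³⁺ blocks both. Your few picoamps may be what remains after they partly cancel. The NALCN gain could be around three times larger, and repeating the same measurement would preserve the error.

Keep 1 µM TTX throughout to suppress sodium window current, and switch leak subtraction off. From −70 mV, deliver 50 ms pulses to −100, −90, −80, −70, −60 and −50 mV. Do this at both divalent levels, then at both again with 10 µM Gd³⁺. Take the mean of the closing 5 ms of each pulse and calculate, cell by cell:

D(V) = [I(0.2) − I(1.1)] − [I(0.2, Gd) − I(1.1, Gd)]

Plot D against voltage. A straight line heading for zero near 0 mV would vindicate your original measurement. A much more negative reversal, or a transient outward component at −60 to −50 mV, indicates contamination. That current is unidentified and its generality is uncertain, so repeat this check even if you switch to cesium.

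If it is present, work from −100 mV, where it seems to contribute least. With NALCN reversing at 0 mV, scaling by driving force gives:

**Gain at −70 mV = 0.7 × D(−100)**

Do not regress through the contaminated points. Check that D(V)/V settles to a constant at your lowest voltages. If it keeps changing, try lower ones and regard the answer as unresolved.

Present this figure beside measured D(−70), and avoid calling it an upper limit. You are assuming NALCN is ohmic, yet in expression systems its conductance can fall with hyperpolarization. That could make your figure almost threefold too small, and a lower anchor could be worse. Inward current that sags during a pulse is a warning, although flat traces and a plateau cannot prove the assumption. Other Gd³⁺ targets could instead make the figure too large, which takes a knockdown or knockout to settle.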